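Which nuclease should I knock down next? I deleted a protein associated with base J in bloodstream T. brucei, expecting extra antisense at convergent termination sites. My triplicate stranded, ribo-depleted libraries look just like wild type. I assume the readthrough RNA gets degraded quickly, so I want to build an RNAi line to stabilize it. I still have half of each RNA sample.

Inferring decay from flat ribo-depleted coverage is common, but even complete J loss looks nearly flat that way. Depletion captures 10–100 times more baseline antisense than poly(A) selection, probably burying local peaks. Its strength is detecting broad increases, as after H4v loss, so you need both preparations.

Before choosing a nuclease, turn your remaining RNA into stranded oligo(dT) libraries, ideally including a J-null control. Normalize per million mapped reads and plot mutant/wild-type antisense around termination sites in 5 kb windows. If peaks appear, your missing RNA was there all along.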